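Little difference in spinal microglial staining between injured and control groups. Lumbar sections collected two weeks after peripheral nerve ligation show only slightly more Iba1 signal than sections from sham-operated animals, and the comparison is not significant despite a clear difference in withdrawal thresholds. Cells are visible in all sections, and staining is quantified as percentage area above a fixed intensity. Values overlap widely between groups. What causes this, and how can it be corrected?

The likeliest cause is that the measurement is diluting a local response. Microgliosis is usually still evident at two weeks, but is concentrated on the injured side where the damaged afferents terminate. Check by comparing the two dorsal horns at low magnification.

If there is obvious asymmetry, correct the analysis. Outline laminae I to III in the affected territory, usually the medial two thirds of L4 and L5 for rat sciatic injury. A fixed intensity threshold is sensitive to staining variation, so stain groups together, image without saturation, and apply one rule relative to local background. Add cell counts and soma size. Analyze four to six sections per animal blind, treating the animal as the unit and reporting both sides and their ratio.

If there is no asymmetry, check the level and side. The lumbar enlargement lies around vertebrae T13 to L1 in rats, so identify segments by tracing roots and nick the contralateral ventral cord. High background or poorly defined processes call for antibody titration and consistent fixation.

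If shams are also asymmetric, surgery may be activating microglia, which naive controls will reveal and gentler exposure should reduce. Should the difference stay small, include day 7 tissue as a positive control, since hypersensitivity can outlast the peak Iba1 response.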